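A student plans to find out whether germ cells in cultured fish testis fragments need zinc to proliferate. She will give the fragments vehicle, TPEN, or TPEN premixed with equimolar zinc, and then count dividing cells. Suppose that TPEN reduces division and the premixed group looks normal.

**Does this establish a zinc requirement?**

No. In aerated, zinc-free buffer, TPEN strips Cu(I) from a strong synthetic ligand as oxygen traps it as Cu(II), and zinc preloading blocks that capture. TPEN also depletes copper in copper-loaded fibroblasts.

**What should she try next?**

She should add the permeant Cu(I) chelator PSP-2, free and copper-loaded, checking viability throughout. Mimicry by free PSP-2, with an inactive, nontoxic loaded form, implicates copper. A negative result requires confirmed copper loss.

**What can she report now?**

"Zinc is required" goes too far. She should write "proliferation is probably metal-dependent."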